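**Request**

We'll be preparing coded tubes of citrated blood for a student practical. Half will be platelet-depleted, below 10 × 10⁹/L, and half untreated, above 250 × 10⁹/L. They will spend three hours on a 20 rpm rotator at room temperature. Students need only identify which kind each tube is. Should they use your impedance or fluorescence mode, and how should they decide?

**Reply**

Holding active cells for hours before a reading can shrink the population that the instrument recognises, and that will happen here. Gentle rotation makes platelets clump, roughly doubling citrate's three-hour loss to about 30%. Magnesium sulfate suffers similarly when rotated, while EDTA barely changes. This misleads when a true count lies near a decision limit, so that a normal sample reads mildly low.

Your two groups, though, start at least 25-fold apart. An untreated tube at 250 would typically still read around 170, and even twice the usual loss would leave it far above any depleted tube.

Keep the citrate and the rotator, and use routine impedance counting. Have students count each tube once, calling anything below 50 × 10⁹/L depleted and anything above it untreated. No correction is needed.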